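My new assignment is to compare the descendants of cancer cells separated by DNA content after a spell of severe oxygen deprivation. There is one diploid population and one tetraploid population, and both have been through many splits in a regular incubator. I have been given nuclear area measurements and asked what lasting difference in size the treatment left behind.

The word "diploid" on that flask tells me what the cells were when collected. They shared the tetraploids' exposure, and their nuclei may have enlarged since, even with oxygen restored. If I simply divide one population by the other, I could get a ratio near one and report no effect when both have changed.

So I need diploids that were never deprived, carried to the same passage. Untreated parental cells are my second choice. I will calculate log2(area / reference median), use common bins, and give each population's median ratio and its share above the reference's 95th percentile.

I also need measurements of every fraction from just after sorting through to the passage we use. Those will show whether the reference stayed flat and which population shifted. If none exist, I will repeat the sort with an unexposed arm, checking purity at the start and ploidy by cytometry along the way. Support for this late enlargement comes from just one line, so I should test for it before claiming it.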